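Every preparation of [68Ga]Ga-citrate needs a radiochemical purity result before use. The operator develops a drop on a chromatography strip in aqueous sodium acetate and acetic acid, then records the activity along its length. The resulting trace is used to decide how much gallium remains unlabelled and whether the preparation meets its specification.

Choose iTLC-SG strips for this buffer. On Whatman paper, free gallium may split (Rf about 0.2 and 0.95), partly hiding beneath the product and exaggerating purity.

1. Run generator eluate alone first, because not all laboratories see the same behaviour. Require one peak near 0.1 and an empty product region.
2. Run the preparation and report the percentage of counts above Rf 0.5, since the citrate travels to about 0.9.
3. Develop a second iTLC-SG strip in acid-citrate-dextrose to measure colloid, which stays at the origin while both soluble forms advance.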